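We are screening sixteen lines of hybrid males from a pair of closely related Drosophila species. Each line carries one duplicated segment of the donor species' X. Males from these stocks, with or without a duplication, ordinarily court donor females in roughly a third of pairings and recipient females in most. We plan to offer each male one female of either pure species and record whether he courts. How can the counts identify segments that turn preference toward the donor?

Each count is binomial. If n males each court with probability p, the observed fraction has variance p(1 − p)/n, and a segment is detectable when it moves p well beyond that sampling noise.

Detection fails when donor females are rejected so completely that a real change in preference leaves p at zero. That circumstance calls for a milder target, such as F1 females. Here males already court donor females about a third of the time, so p has room to respond. Go ahead with the two pure species, since breeding hybrid females would add needless work.

Divide each line evenly between the targets and use one scoring rule, such as courtship in at least three of 30 minutes. Calculate the fraction courting donor females minus the fraction courting recipient females. With 80 males per target, its standard error is at most about eight percentage points, which suits large effects.

Ordinary lines should give negative values. Test each line with Fisher's exact test, apply Holm correction across all sixteen, and repeat any line that stands out with a positive difference.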